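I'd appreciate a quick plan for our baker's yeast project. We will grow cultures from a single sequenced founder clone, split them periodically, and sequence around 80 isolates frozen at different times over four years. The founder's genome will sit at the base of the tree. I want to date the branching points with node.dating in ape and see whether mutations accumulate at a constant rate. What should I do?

Your usual tool will do. Excess diagnostic failures arise when rtt has to find the root and misplaces it before node.dating runs. Your founder gives you the root already. With the correct root, node.dating passes about as often as other dating tools on simulated strict-clock, constant-population trees, even while estimating the rate. Root the tree at the founder and skip rtt. Estimate the rate with estimate.mu, then date the nodes with estimate.dates. Finish with posterior predictive and residual checks in DiagnoDating, using pseudo-posterior trees for the residuals.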